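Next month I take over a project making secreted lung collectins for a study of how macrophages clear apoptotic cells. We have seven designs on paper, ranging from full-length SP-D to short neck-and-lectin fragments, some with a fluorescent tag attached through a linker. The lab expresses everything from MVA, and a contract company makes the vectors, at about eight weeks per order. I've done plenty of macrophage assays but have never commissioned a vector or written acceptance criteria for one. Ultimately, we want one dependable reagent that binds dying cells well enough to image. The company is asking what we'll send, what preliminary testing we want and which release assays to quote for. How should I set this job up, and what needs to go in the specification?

I'd screen all seven as plasmids, then commission two or three structurally different designs in parallel, including the best collagen-free one even if it ranks lower. Collagen-containing SP-D fusions can express well from plasmid, even in infected cells, yet poorly from a vaccinia genome. That's untested for MVA and your proteins, but a winner and similar backup could fail together, costing another eight weeks. Transient HEK293 screening takes two to three weeks once you have DNA.

Compare secretion, assembly and binding to apoptotic versus live cells, using about 2 mM calcium, with EDTA and tag-only controls. My bet for binding is full-length SP-D, since short trimers lose avidity, so include a collagen-free design that keeps the N-terminal peptide and neck and can still multimerise. If tagging spoils binding, dye-label purified protein instead.

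Tell the company:

1. You'll send sequence-verified plasmids, annotated maps and reference supernatant. Ask them to use a poxvirus early/late promoter and remove early termination signals and long G or C runs.
2. Preliminary testing should be small infections with each recombinant in your production cells, at matched MOI and harvest time, with supernatants sent for a reducing blot and your binding assay. Choose which to scale up by binding activity per volume.
3. Release assays should cover insert and junction sequence, absence of parental virus by PCR, infectious titre (typically at least 10^8 PFU/mL), sterility, mycoplasma and secretion of intact protein.
4. Deliverables should include an agreed volume, retained seed stock and insert stability over about five passages. Agree who pays for failures.

Set your binding threshold from the screen, perhaps fivefold over live cells. Plan to purify the protein and check endotoxin, because both MVA and LPS alter macrophage behaviour. If transfection supplies enough for imaging, you may not need MVA at all.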